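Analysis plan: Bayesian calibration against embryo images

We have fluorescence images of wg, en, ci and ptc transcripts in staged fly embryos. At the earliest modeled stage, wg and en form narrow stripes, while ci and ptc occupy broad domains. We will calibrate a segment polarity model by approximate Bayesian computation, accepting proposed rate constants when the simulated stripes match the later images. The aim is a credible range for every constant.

Every proposal will receive its own initial state. With EN and HH fixed at zero, we will find the root of the five single-cell rate equations for ci, CI, CN, ptc and PTC. These values will fill all cells except the en stripe, where they remain zero. We will then seed the stripes and integrate. An empty background would let WG activate en before the repressor CN accumulated, rejecting good proposals and skewing the posterior toward constants that survive an artificial transient. One shared background would also cause transients, because the balance shifts with each proposal.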